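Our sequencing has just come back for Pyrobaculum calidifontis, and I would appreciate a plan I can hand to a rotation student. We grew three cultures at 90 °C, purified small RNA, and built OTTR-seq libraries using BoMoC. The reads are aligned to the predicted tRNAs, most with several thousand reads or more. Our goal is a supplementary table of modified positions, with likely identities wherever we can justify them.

The decision that matters most is to demand a higher mismatch rate from G and C than from A and U. Your tRNAs are GC-rich, and these two bases often misread more than 5% of the time where modification is unlikely. One shared 5% threshold would admit many of them. Because background varies systematically from site to site, they can also reproduce in all three cultures and test significant against a base-matched baseline.

Have the student work in this order.

1. Split mature reads from precursors. For every mature position, record coverage n, non-reference count k, and rate k/n.
2. Estimate four baselines, taking t as the 75th percentile of rates for each reference base.
3. Evaluate p = BetaCDF(t; k + 1, n − k + 1) at each site, then apply the Benjamini–Hochberg procedure.
4. Assign high confidence where adjusted p is below 0.05 and **G or C exceeds 10%, or A or U exceeds 5%**.
5. List other significant positions separately as moderate-confidence, explaining that they include both false positives and faint real signals.
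6. Learn from mapped tRNAs which artifacts recur within short repeats or next to strong modifications, and filter those patterns. Proximity alone is no reason for deletion, as m¹I57 and m¹A58 can coexist.
7. Make four log-scale rate plots, one per base, distinguishing known modifications. Lift any cutoff that leaves much background above it. The defaults came from one protocol and lack an independently measured error rate.
8. Look for expected landmarks such as m²₂G26 and m¹G37. For marginal calls, compare the mixture of substituted bases with that of the known modification in a relative.

Be sparing with identities. Higher rates at position 10 generally favor m²₂G over m²G, but enter positions 6 and 26 simply as modified G. Add a footnote that ribose methylations, dihydrouridine and pseudouridine mostly go undetected.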